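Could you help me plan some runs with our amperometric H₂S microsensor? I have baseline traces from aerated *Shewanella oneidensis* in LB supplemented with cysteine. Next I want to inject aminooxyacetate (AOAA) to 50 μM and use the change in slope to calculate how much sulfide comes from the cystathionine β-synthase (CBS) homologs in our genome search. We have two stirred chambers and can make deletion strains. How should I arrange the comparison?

Plan for the trace to climb faster after injection. Your homologs are the cysteine synthases CysK and CysM, which remove sulfide using pyridoxal phosphate, the cofactor AOAA attacks. The sensor sees supply minus removal, so treating the slope change as CBS output could give you a negative production rate. In ordinary LB, both your chosen dose and cysK deletion increase this organism's H₂S release while MdeA supplies most of the sulfide.

1. Calibrate well above your present baseline. Match pH, temperature, aeration and cell density between chambers, since each affects the reading.
2. Inject AOAA into one chamber and vehicle into the other. Run a cell-free blank too.
3. Calculate slope after minus slope before, subtract the vehicle's change, and divide by cell density. A positive value is consistent with blocked consumption.
4. Repeat with a cysK deletion and its complement. Look for greater release and a blunted AOAA response in the mutant, both reversed by complementation.
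5. Titrate the drug, because higher concentrations may also slow γ-lyases.

Measure the size and timing under your own conditions. CysK is the probable target, but confirming that would take a direct enzyme assay.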